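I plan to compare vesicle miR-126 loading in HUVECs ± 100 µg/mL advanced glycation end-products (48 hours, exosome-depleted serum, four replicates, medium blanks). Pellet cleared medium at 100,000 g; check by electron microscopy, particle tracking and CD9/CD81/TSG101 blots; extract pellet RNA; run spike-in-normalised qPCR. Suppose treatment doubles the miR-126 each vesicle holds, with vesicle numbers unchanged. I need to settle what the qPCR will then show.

A spike-in-normalised assay reports the total miR-126 recovered in the pellet, corrected for extraction and reverse-transcription efficiency. With equal medium volumes, unchanged vesicle numbers and twice the cargo per vesicle, the vesicular contribution doubles. The remaining question is whether other sources in the pellet are large enough to obscure it.

Depleted serum retains some miRNA, and bovine miR-126 is not reliably distinguished from the human form. A constant background equal to the control vesicle signal would compress a twofold change to 1.5-fold. However, miR-126 is among the most abundant endothelial miRNAs, so 48 hours of HUVEC conditioning should put the signal well above that background. The medium blanks measure this directly, and a blank four cycles later than the control would still leave a ratio of about 1.9.

Cell-derived material outside small vesicles is the other possibility, since the blanks cannot reveal it. Protein-bound miR-126 can be carried down, and glycation products can cause some apoptosis, releasing bodies that contain this miRNA. Most soluble Argonaute complexes sediment poorly under ordinary vesicle-pelleting conditions, however, while clearing removes most apoptotic bodies and debris. These contaminants would need to rival the vesicle signal to alter the reading substantially, and nothing given, including the unchanged vesicle numbers, points to that.

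The qPCR should therefore show about twice as much miR-126 in treated pellets, corresponding to a spike-in-corrected Ct about one cycle lower, with background perhaps trimming the ratio slightly. Four replicates should resolve this if preparation-to-preparation scatter is around 0.3 cycles, a plausible rough figure. Dividing by the particle counts should give the same approximately twofold increase per vesicle.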